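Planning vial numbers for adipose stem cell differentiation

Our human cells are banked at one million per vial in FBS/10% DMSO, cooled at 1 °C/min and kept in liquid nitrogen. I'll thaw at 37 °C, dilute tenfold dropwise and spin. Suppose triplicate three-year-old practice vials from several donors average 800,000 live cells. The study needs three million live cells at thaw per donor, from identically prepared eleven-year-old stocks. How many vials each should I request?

At 800,000 live cells per vial, three million cells takes 3.75 vials. That rounds up to four, giving an expected 3.2 million per donor.

The natural question is whether eight extra years in storage would lower that yield. For that to happen, damaging processes would have to continue in the frozen vial. At liquid nitrogen temperatures, well below the glass transition at roughly −130 °C, diffusion, ice crystal growth and biochemical degradation have effectively stopped. Background radiation still acts, but the dose over eight years is far too small to affect live counts. Almost all the loss occurs during freezing, thawing and washing, which your practice vials and study stocks share. It would take a real warming event, such as a tank running dry, to change this, and nothing you describe suggests one.

The practice figure therefore carries over to the eleven-year-old stocks, with no correction for age. Four vials meet the target as long as recovery averages at least 750,000 live cells each. That is a margin of only about 6%, which ordinary donor and counting variation can use up at any storage age.

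Plan on four vials per donor, and if three million is a firm minimum, request a fifth as a reserve. Thaw and count the four first, leaving the spare frozen unless that donor falls short.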